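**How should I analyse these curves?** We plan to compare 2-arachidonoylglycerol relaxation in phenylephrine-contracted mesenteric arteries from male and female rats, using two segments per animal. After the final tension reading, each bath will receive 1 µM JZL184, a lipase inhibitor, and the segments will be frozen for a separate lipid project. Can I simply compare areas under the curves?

**Best answer:** Micromolar inhibitor in a myograph bath made me pause, because a blocker with a side action on the readout gets that action mixed into the result. Above 300 nM, JZL184 reportedly relaxes these arteries by itself, which can look like a stronger agonist response. People testing potentiation therefore use 300 nM for 40 minutes.

But that error requires the drug to be present while tension is being recorded. Yours goes in afterwards. The segments may well slacken, and it can't change readings already taken.

So yes, keep the protocol and analyse normally. Express relaxation as a percentage of the phenylephrine contraction, calculate each area, average the two segments, and compare the sexes with the rat as your replicate.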